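## Fixed brains still separate genotypes

The lactate sensor Laconic and the pyruvate sensor Pyronic are usually imaged live, on the assumption that fixation erases differences between genotypes. That assumption is unsafe. In briefly cold-fixed adult Drosophila brains, both sensors report genotype differences.

Both lose FRET when they bind their metabolite, so higher YFP/CFP means less metabolite. In fixed mushroom body γ lobes, knocking down lactate dehydrogenase (Ldh) raises the Laconic ratio and lowers the Pyronic ratio. Neither changes detectably in the Ldh-poor α lobes.

## A workable protocol

1. Express the sensor in knockdown flies and background-matched controls.
2. Dissect brains in PBS, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount. Keep handling identical across genotypes.
3. Excite at 458 nm and simultaneously collect donor (480–500 nm), acceptor (525–545 nm) and autofluorescence (595–615 nm) channels.
4. Correct for background and autofluorescence by linear unmixing.
5. Average YFP/CFP over each lobe in one 1 μm slice through its widest part, and compare genotypes. Inverting the ratio reverses the reading.

Include an Ldh-poor compartment and the second sensor as controls against a uniform optical artifact.

## What the signal means

The higher Laconic ratio reflects less lactate in Ldh-depleted γ lobes. Why the signal survives fixation is unknown.

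The difference need not have existed in the living fly. These neurons may use Ldh to maintain a resting lactate pool, or they may make lactate under the hypoxia or stress of dissection and early fixation. Fixed imaging separates the genotypes either way, but calling the difference a resting one takes a matching result in living flies.

## Checking your system

For a different preparation, or when the protocol fails, bathe fresh Laconic brains in PBS with 0 or 40 mM L-lactate for 20 minutes, then fix and image. Lactate should lower YFP/CFP; if it does not, image live.

## Where it applies

The approach works in adult male mushroom bodies with the R14H06-Gal4 driver. Females, other tissues, other sensors, different fixation times and stored slides are untested; start from the same protocol and run the bath check with your sensor's metabolite. Fixed samples give no dynamics or absolute concentrations, and how much signal is lost or distorted relative to live imaging is unknown.

By default, compare genotypes in briefly cold-fixed brains and report the result as a relative difference in fixed tissue. Reserve live imaging for dynamics and claims about resting levels.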